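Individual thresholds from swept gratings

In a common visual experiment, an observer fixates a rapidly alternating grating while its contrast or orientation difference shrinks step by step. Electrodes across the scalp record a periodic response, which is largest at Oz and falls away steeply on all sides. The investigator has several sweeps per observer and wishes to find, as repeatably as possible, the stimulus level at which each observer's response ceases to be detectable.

Detection depends on how far the response stands above noise. Referencing to the entire scalp keeps the response large, but also keeps the background common to occipital sites. Instead, after repairing faulty channels, subtract the average of Oz, O1, O2, POz and Iz from each channel, and analyze the single electrode with the best z-scores for strong stimuli. This works like a Laplacian: the noise canceled can outweigh the signal lost, giving steadier thresholds. The advantage may vanish if noise is mostly independent between electrodes, so compare repeatability under both references.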